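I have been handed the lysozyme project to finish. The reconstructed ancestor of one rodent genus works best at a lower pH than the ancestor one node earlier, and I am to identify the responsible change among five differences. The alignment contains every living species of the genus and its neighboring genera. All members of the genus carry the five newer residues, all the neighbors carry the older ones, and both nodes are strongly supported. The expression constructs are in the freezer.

Normally I would put each difference into the older protein and credit the one that moves the optimum, although that assay cannot tell me when a residue appeared. This weakness matters when a handful of species stand in for large groups. Separate late gains can then be reconstructed as a single ancient one, which works perfectly at the bench despite never having occurred on that branch.

Could that be happening here? I would be looking for omitted early-branching species that lack the residues. But every living species is already included, each has all five, and the close outgroups have none. That supports one origin per residue on my branch. Another homolog search and reconstruction would have no gap to fill.

So I will proceed in the ordinary way. I will make the five single mutants and measure their pH profiles beside both ancestors, adding combinations if no single change accounts for the difference. If one reproduces the shift, I will report it as the likely historical cause. I can order primers today.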